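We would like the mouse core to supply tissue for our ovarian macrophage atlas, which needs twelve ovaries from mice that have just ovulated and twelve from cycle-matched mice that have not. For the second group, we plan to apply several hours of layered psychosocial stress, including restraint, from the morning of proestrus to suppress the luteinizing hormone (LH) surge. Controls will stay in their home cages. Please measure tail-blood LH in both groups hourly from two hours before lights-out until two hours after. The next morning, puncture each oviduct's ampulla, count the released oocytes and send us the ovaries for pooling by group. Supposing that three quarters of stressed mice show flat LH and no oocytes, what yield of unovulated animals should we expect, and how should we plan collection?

Taken at face value, three quarters means that sixteen stressed mice would supply twelve unovulated animals, or eight would supply twelve ovaries if both were used. That arithmetic holds only if flat LH and an empty ampulla establish that ovulation did not occur.

A failed assay, poor puncture technique or suppression by tail bleeding would also affect the controls, so these would be noticed. Hourly sampling is unlikely to miss a normally timed surge, which lasts several hours. A surge moved outside the window by stress is harder to dismiss.

Stress begins in the morning, but sampling starts only two hours before lights-out. Restraint is known to release adrenal progesterone, and progesterone can advance the surge in an oestrogen-primed rodent. An early surge could thus finish before the first sample. Ovulation follows roughly twelve hours later, and by the next morning those older oocytes could have shed their cumulus and moved beyond the ampulla, where puncture would miss them. A late surge could also give both negatives, with follicles still approaching rupture at dissection.

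The two tests therefore do not independently confirm suppression, because one shift in timing could defeat both. Normally timed controls would not expose this. How often it happens here is uncertain, but the cost would be high, since follicle rupture and luteinisation recruit macrophages, and pooling would make misclassification irreversible.

The ovary itself records either event. Serial sections would show fresh corpora lutea after early ovulation, or cumulus expansion and resumed meiosis after a late surge. True suppression should leave intact preovulatory follicles with compact cumulus and arrested oocytes. Older corpora lutea from previous cycles would not count against an animal.

Three quarters should be treated as a ceiling, and the real yield could be much lower. Collection should start with about eight stressed mice and matched controls, with one ovary per mouse sectioned and its partner preserved or processed individually. The confirmed fraction then sets the remaining numbers, and nothing is pooled until histology has assigned twelve animals to each group.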